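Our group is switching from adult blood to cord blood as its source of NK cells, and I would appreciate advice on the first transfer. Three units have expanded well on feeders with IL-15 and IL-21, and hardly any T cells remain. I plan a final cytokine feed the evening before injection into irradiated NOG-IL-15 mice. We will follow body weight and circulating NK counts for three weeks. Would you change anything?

Yes, withdraw cytokines for the final two to four days. Highly activated NK cells can trigger IFN-γ release and sharp, donor-dependent weight loss within 48 hours. Removing T cells only addresses later graft-versus-host disease.

Wash and replate at roughly one million per mL in RPMI with 10% serum alone. Inject once CD69 falls, provided viability holds. Host IL-15 should maintain engraftment.

Support for this is limited, and cord cells may differ, so test each unit in a few irradiated mice first, checking daily weight, plasma human IFN-γ and persistence, with humane endpoints in place.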